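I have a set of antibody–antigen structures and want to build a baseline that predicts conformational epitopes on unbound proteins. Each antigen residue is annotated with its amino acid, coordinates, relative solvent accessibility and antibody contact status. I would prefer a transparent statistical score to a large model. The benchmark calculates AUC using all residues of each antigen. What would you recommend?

Because the benchmark uses all residues, many of its negatives are buried, and recognising core-like regions counts towards your result. That should determine your background. Resist using the accessibility column to filter or match the training residues. Doing so strips out surface-versus-core composition, a major source of power for spatially summed propensities, and modelling exposure separately gives incomplete compensation.

Within homology-separated training folds, estimate L(a) = log[p_epitope(a)/p_background(a)], using pseudocounts and redundancy weights. Epitope means within 4 Å of antibody, and background means everything else.

For each position in the biological assembly, with antibody removed, calculate S = Σ(1 − 0.8d/k)L over residues at Cα distance d ≤ k. Start near 22 Å and tune k. Then fit (1 − α)S + αE, where E is minus the neighbour count in the side-chain-facing half-sphere. Compare S, E and the blend on the same folds, family by family, expecting the blend to improve only slightly on S.

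If you later rank exposed residues alone, the best background is an open question, so test both with surface-only AUC.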